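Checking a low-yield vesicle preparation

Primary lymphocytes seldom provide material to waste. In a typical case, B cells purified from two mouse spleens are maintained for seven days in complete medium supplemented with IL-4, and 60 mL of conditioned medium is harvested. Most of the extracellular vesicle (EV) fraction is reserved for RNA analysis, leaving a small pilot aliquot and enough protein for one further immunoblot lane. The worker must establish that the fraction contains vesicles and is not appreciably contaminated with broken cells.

The appropriate marker for this culture is CD9. Although CD9, CD63 and CD81 are often listed together as EV markers, one cannot stand in for another. Which of them appears on a blot of B-cell EVs depends on how the cells were stimulated. IL-4 alone yields reliably detectable CD9 only. Lipopolysaccharide (LPS) yields strong CD9 and CD81 with weak CD63, and the two stimuli together yield strong bands for all three. Selecting CD81 because it is a familiar B-cell surface protein therefore risks condemning a sound preparation.

**Isolation.** Remove cells and larger material by successive spins at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes. Sediment the EVs at 118,000 × g for 70 minutes. Treat an equal volume of cell-free medium in parallel, because serum is a possible source of CD9.

**Pilot.** Confirm that the antibody recognises mouse CD9 in the pilot aliquot. If fewer than 10 µg will be available for the final lane, determine the lowest detectable load now.

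**Blotting.** Electrophorese approximately 10 µg of EV protein in non-reducing SDS buffer, flanked by the medium control and whole-cell lysate. Assess loading by Ponceau staining and cut the membrane close to 50 kDa. Incubate the lower strip with anti-CD9, expecting a band at 22–27 kDa, and the upper strip with anti-calnexin, expecting about 90 kDa.

**Interpretation.** The preparation qualifies if CD9 is distinctly stronger than in the medium control and calnexin is undetectable. The calnexin result counts only if the lysate is positive. An absent CD9 band calls for a known positive sample before rejection, whereas absent CD81 or CD63 is no reason to reject.

This guidance rests on a small body of qualitative work, and undetected markers may be present at low levels. With other ages, species, stimuli or culture periods, screen all three proteins first.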